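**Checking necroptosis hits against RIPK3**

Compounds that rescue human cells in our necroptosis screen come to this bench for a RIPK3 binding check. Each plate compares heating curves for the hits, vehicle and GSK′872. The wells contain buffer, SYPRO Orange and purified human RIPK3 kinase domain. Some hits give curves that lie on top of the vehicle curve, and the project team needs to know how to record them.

An unchanged RIPK3 curve is uninformative when it comes from endogenous protein heated in cells, where even GSK′872 gives no detectable shift. These wells hold purified kinase domain, which GSK′872 does stabilize. Use it as the positive control and read the plate normally.

1. Load about 6–12 µg protein per 25 µl well and match the solvent throughout, because solvent alone can alter stability.

2. Dilute hits threefold from 30 µM and run GSK′872 at 30 µM. A concentration series helps separate binding from stray variation between wells.

3. Ramp from 25 to 80 °C at 1 °C per minute. Keep this rate fixed, since the measured melting temperature, Tm, depends on it.

4. Cut each trace after its maximum and fit a Boltzmann sigmoid. The later fall in fluorescence would otherwise distort the midpoint.

5. Subtract the vehicle Tm and check that GSK′872 gives a shift clearly beyond replicate scatter. It should respond here, so a failure calls for checking the reagents and repeating the plate.

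6. For hits that shift, fit ΔTm = ΔTmax × C/(K + C), where C is the hit concentration. Label K as apparent, because it comes from heated protein and may be over ten times the enzymatic IC50.

7. Record hits that match vehicle on a valid plate as showing no detectable binding up to 30 µM. The working control makes this a meaningful negative.

8. Complete the routine confirmation by ADP detection, using 10 nM RIPK3 and 10 µM ATP for four hours, with 1 µM GSK′872 marking full inhibition. Activity provides a check that does not depend on stabilization.

9. Report hits negative in both assays as probably not targeting the RIPK3 kinase domain, provided both controls responded. Send them for RIPK1 testing, since inhibition upstream could explain their protection of cells.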